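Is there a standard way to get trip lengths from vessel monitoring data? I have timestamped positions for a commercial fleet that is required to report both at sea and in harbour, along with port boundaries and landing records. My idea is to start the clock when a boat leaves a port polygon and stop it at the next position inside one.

Check for gaps near ports first. Units fall silent despite the rules, and your clock would run straight through an unrecorded call, merging two trips. Flagging gaps won't recover them.

For each gap, calculate spare time = gap − (d1 + d2)/v, using the distances to port on either side and transit speed. Split if the boat vanished inbound, reappeared outbound and had time to stop, tuning thresholds per port against known trips. Corroborate with landings. Then set arrival d1/v after the last position and departure d2/v before the next, so dock time is excluded.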